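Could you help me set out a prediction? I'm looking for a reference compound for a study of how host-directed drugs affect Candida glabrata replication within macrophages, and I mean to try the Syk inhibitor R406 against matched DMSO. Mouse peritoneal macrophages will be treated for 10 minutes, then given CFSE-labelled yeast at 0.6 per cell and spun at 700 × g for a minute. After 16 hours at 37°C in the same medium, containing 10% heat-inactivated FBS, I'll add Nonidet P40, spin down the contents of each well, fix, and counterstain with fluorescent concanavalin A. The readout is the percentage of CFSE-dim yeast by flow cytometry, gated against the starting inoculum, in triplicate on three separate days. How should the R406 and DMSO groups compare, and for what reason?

CFSE attached to the yeast wall stays largely with the mother, while buds build new wall and emerge dim. The dim percentage therefore reports progeny. Detergent releases internal yeast, centrifugation pools them with any external ones, and concanavalin A identifies both mothers and daughters.

That pooling would mislead if R406 prevented engulfment and left yeast multiplying in the medium. Free yeast grow quickly, so even a modest persistent excess could matter. However, the yeast are spun onto macrophages that outnumber them, and although Syk contributes to some uptake routes, macrophage Dectin-1 can drive engulfment largely without it. A brief delay in capture is more plausible than sustained escape, and inspecting wells before lysis would reveal extracellular colonies.

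After engulfment, Syk matters more. Its signalling promotes the oxidative burst and the maturation of yeast-containing phagosomes. R406 enters cells quickly and remains in the medium, so more mothers should survive and bud. Killed but intact yeast remain in the bright population.

The R406 group should show a higher percentage of CFSE-dim yeast than DMSO, chiefly because Syk inhibition weakens control of intracellular replication. Some division should also occur with DMSO, since C. glabrata tolerates macrophages. R406 is a reasonable reference for increased replication.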